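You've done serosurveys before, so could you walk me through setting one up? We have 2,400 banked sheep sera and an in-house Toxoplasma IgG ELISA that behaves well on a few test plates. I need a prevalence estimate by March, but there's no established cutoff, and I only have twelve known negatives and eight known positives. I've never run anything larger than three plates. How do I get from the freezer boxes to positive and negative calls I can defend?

I'd set the cutoff from a mixture model of the survey itself and verify it with a second assay. Your twenty reference sera aren't enough alone: even eight out of eight detected is compatible with 63% sensitivity.

Inventory the sera by flock and age, aliquot once and randomise across plates. Fix the protocol and secure single reagent lots. Duplicates need about 60 plates, each carrying blanks and pooled negative, weak and strong positive controls. Start with three plates daily and build to six, staggering timings. Allow a month with repeats.

Express results as a percentage of the strong positive. Repeat plates whose controls miss preset limits, and samples with duplicate CVs above 15 to 20%, except near background.

Plot a histogram of log values, fit two components (mclust in R), and check where your references fall. Cut where membership is equally likely, flagging probabilities of 10 to 90% as equivocal. Test about 200 sera across the range, oversampling equivocals, by commercial ELISA or modified agglutination, and weight for that sampling. Order those kits now.

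Report prevalence with confidence intervals allowing for flock clustering, and show how it moves with the cutoff. If the components overlap heavily, use a Bayesian latent class model of both assays. Plotting your first 400 results will warn you in time.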